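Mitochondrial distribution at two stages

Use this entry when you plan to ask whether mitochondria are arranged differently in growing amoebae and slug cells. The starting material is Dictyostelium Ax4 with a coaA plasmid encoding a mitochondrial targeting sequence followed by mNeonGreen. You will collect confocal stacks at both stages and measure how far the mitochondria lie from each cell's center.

Here mNeonGreen comes last, an arrangement that can lose most of its fluorescence in slugs.

1. Test the line first, because outcomes differ between labs. Image amoebae and about ten whole slugs at fixed settings, subtracting untransformed-cell background so that the stages are comparable.
2. Judge entire slugs, because rare cells with well-labeled mitochondria can disguise widespread loss.
3. If labeling fades, substitute Achilles, which stays bright in slugs. Leave the targeting sequence first to preserve import.
4. Measure distances with the construct that remains bright and mitochondrial at both stages.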